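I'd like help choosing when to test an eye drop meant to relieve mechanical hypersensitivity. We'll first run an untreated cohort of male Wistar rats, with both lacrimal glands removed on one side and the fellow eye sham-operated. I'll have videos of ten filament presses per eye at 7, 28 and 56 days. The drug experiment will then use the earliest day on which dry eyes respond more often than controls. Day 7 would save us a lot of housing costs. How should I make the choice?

Split the blinks during pressure from those just after release before you compare any days. A week after this surgery, the dry eye blinks less than its fellow while the filament is pressing, but often blinks once it lifts. The sham eye rarely does so. Merge the two and day 7 will seem to qualify, although its pressure response is reduced. A drop that merely cut release blinks could then be credited with relieving a hypersensitivity you had never demonstrated.

Here is how I would proceed.

1. Use the same hold and the same release window throughout. Try a few pilot recordings with the tip and lids in view to settle them.
2. Give every press two yes-or-no entries, one for each period.
3. For each eye and day, work out the percentage of presses with a pressure blink, with a release blink, and with at least one of them. The third is your pooled score.
4. Score untouched stretches as long as the release window, and compare them with the release results. Dry eyes blink more even when left alone.
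5. On each day, compare dry with sham within rats, once by pressure score and once by pooled score.
6. Carry the same scoring into the drug experiment, so you can see which blinks the drop changes.

Don't try to rescue day 7 with spontaneous blink rates or capsaicin responses. Both are elevated then, even as pressure blinks are down, so they can't confirm mechanical hypersensitivity. Equally, don't discard release blinks as artifact. Their cause is unknown, and neither score has been shown to be the true measure of sensitivity.

At four and eight weeks, both scores exceed sham in this model. Budget for day 28, confirm that the two comparisons agree in your cohort, and test the drop then. Report both scores for any day on which they conflict.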